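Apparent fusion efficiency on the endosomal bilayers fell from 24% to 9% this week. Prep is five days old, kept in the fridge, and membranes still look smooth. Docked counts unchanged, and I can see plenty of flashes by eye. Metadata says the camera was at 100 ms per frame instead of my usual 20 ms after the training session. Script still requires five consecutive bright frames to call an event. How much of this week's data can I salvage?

Probably most of it for fusion efficiency, though not for fast kinetics. Five frames now means 500 ms instead of 100 ms, so the script is rejecting short flashes that it used to count. That fits the unchanged docking and the events you can see by eye.

I'd reanalyse in this order:

- Take two or three good 20 ms movies and sum the frames in groups of five to mimic this week's acquisition. Run the unchanged script on them. If 24% falls to around 9%, the frame time is enough to explain the drop.
- Tune the detection on those binned movies, starting with one bright frame, which matches your original 100 ms, and also trying two. Reset the intensity threshold from the baseline noise and convert any other settings defined in frames.
- Guard against false positives by requiring a previously docked particle and a subsequent loss or spread of its signal. Compare the calls with the original 20 ms calls, event by event, to see what you miss or gain.
- Fix those settings, apply them to this week's movies, and check about 50 traces by eye, including rejected ones. Run a no-fusion control too if you have one.

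Docking counts should be usable as they are, as should waiting times on the scale of seconds. Rise times, flash durations and intermediates shorter than about 200 to 300 ms can't be recovered reliably. Check for saturated pixels, and see whether the gain, binning or laser power also changed during the training session.

If the binned movies miss many events even after tuning, compare this week's data only with older data processed the same way. If this week's efficiency is still low on that footing, then suspect the prep, since smooth membranes can still lose activity, though five days in the fridge should cost far less than this. One chamber at 20 ms, ideally beside a fresh prep, will test that.

For future runs, have the script read the frame interval from the metadata and specify durations in milliseconds.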